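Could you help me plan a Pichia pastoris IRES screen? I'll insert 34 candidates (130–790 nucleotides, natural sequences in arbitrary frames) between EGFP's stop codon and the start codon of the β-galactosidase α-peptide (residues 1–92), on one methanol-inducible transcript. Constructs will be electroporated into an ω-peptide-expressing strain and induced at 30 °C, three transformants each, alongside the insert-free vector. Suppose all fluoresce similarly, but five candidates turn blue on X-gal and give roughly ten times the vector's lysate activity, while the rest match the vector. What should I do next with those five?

Similar fluorescence suggests comparable expression of the upstream cistron, so the tenfold increase reflects something those five inserts do.

Could it be readthrough of the EGFP stop? A ribosome would have to pass that stop, cross the entire insert without meeting another, and arrive in the α-peptide frame. Random sequence has a stop about every 21 codons, and only one length in three preserves the frame. That gives roughly a 4% chance of an open route for your shortest insert and under 1% beyond 300 nucleotides. Readthrough is also usually inefficient, and the vector has the same stop codon. It is not a credible explanation for five hits, and a glance at their sequences will confirm that without an experiment.

These are therefore worth taking through the usual IRES validation, which establishes that the α-peptide comes from the intact two-cistron message. Retest each in fresh transformants, both as built and with the methanol-inducible promoter deleted. A true IRES will lose activity, whereas an insert acting as a promoter will retain it. Check for shorter or spliced transcripts by Northern blot with an α-peptide probe and RT-PCR across the insert. Then add a stable hairpin ahead of EGFP, which should reduce fluorescence while sparing β-galactosidase.

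Take all five through those tests, starting with the promoterless constructs, and map the active region by deletions in those that pass.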